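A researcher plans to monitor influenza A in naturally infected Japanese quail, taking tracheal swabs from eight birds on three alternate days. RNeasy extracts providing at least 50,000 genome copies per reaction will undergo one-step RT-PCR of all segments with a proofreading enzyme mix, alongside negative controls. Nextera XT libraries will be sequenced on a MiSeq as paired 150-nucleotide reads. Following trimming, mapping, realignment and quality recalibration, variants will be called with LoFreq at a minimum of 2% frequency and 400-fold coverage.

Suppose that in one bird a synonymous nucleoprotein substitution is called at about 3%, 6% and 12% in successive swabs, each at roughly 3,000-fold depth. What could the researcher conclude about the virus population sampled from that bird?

We start in the trachea, where a swab collects virions and infected-cell RNA from one patch. Extraction keeps RNA whether or not it was infectious, so we are counting sampled genomes. Losses at these steps should not favor either allele of a single synonymous change.

Next, could too few templates survive to give reliable frequencies? At 3%, our 50,000 copies include about 1,500 variants. Even if only a tenth are copied, we keep 150, with roughly 8% relative sampling error, far short of a fourfold change.

Could copying turn normal molecules into variants? Reverse transcriptase errs at roughly one base in 10,000, and proofreading PCR adds little. An early error affects one founder among thousands, nowhere near 2%. Amplification favors short products and some segments, but both alleles sit on the same segment at the same length.

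Tagmentation underrepresents segment ends, and trimming and mapping discard more reads, yet we still have about 90, 180 and 360 variant reads. Ordinary sequencing error, roughly 0.1% after filtering, would supply about three. A site-specific artifact should appear at similar levels across swabs and in other birds, or show strand or read-position bias, so it fits this climb poorly.

We can therefore conclude that a real minority nucleoprotein variant was present and rose about fourfold over four days in the population sampled from this bird. That does not establish an advantage for the substitution, since drift, spatial turnover in the trachea or hitchhiking with another mutation could each produce the rise.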